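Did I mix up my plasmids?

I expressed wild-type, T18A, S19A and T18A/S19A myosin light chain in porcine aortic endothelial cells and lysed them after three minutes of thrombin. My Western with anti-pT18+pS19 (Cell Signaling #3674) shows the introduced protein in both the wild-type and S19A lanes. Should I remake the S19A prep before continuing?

Keep the prep for now, because correct plasmids give exactly those two positive lanes, leaving T18A and the double mutant blank. S19A still gets phosphorylated on T18, and on a Western that is enough for #3674 to bind it. The antibody can nevertheless seem to require both phosphates in untransfected lysates or stained cells, which is why each mutant needs checking in each assay.

Rerun your samples through a Phos-tag gel, which separates forms by phosphate number. Probe duplicates with #3674 and a total light chain antibody. The S19A signal should align with wild type's middle, singly phosphorylated band.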